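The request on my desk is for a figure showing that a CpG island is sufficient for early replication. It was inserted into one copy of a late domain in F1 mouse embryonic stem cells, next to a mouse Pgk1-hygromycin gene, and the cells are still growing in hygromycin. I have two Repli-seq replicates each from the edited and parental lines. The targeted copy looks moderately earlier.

A quick figure would credit the island with a shift that the resistance gene may have caused. Mouse Pgk1 can produce just this sort of partial advance unaided, and comparing with parental cells cannot separate two things that were inserted together.

I can still quantify the whole insertion. For every 50-kb bin, I take each allele's log2(early/late) and calculate (targeted − homolog) in edited cells minus the same quantity in the parent.

To attribute it, I need new cells. I could delete the marker and remeasure. If selection must continue, I will rebuild with the human PGK promoter, which is normally without detectable effect on timing when it drives a short, terminated message. I will verify the species by sequence and avoid facing it into a long gene.

The rebuild needs matched lines with and without the island, since neutrality at our site is unproven. I will require a flat control across biological replicates and inspect allele-specific nascent RNA for readthrough. Should the island increase transcription, the marker must come out anyway. For now, my caption can only say that the insertion replicates earlier.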